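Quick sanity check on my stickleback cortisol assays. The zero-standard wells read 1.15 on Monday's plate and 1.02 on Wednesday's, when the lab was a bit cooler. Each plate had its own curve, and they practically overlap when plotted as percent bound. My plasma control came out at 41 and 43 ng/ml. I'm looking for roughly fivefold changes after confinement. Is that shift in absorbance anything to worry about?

No, that shift is nothing to worry about. A drop from 1.15 to 1.02 is about 11%, which is ordinary variation between ELISA plates, and a cooler room would readily explain it by slowing color development.

The checks that matter all look good:

- Each plate has its own curve, so a change in overall signal affects standards and samples together and largely cancels out.
- The curves overlap as percent bound, which shows that the sensitivity and working range have held steady.
- Your plasma control differs by only about 5%, comfortably within the 10 to 15% usually accepted between assays and tiny beside a fivefold response.

Keep both plates, calculate each set of samples from its own curve, and carry on with the same protocol. There's no need to rerun anything or apply a correction factor because of this.

For the remaining plates, let the reagents reach room temperature for about 30 minutes and keep the substrate time consistent. Put baseline and confined fish on every plate, so that any small plate effect can't line up with treatment. Keep running that plasma control from single-use aliquots, which will also give you an interassay CV to report.

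With a fivefold rise, the main practical snag is confined fish running off the useful part of the curve. Aim for roughly 20 to 80% bound, and use your first two plates to decide whether those samples need a greater dilution from the start, since sticklebacks leave little plasma for repeats. I'd only revisit the assay if the control moved by more than about 15 to 20%, or duplicates began to disagree regularly.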